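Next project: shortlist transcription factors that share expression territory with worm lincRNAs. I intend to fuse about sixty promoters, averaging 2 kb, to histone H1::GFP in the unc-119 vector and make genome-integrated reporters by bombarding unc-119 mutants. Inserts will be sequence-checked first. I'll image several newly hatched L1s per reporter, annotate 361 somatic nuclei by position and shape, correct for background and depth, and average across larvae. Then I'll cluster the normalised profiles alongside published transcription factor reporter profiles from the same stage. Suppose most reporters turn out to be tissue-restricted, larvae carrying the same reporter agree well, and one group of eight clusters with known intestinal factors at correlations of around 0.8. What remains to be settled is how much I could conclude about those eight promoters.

Bombardment usually gives low-copy integrations at essentially random sites, and H1::GFP confines the signal to nuclei, so each profile records where a cloned fragment drives transcription in that line. Copy number mainly changes brightness, which normalisation largely removes. A neighbouring enhancer or local silencing can alter the pattern, and agreement among larvae from one line would not reveal that, since they share the insertion.

Could this have produced the intestinal group? The eight reporters are independent insertions, so several would have had to acquire the same tissue pattern by chance. A bias from the shared vector should appear across the collection, rather than as a distinct group among otherwise tissue-restricted reporters. An individual line could be misleading, but insertion effects are an unlikely explanation for the cluster.

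I can therefore conclude that these eight fragments drive predominantly intestinal expression in newly hatched L1s, in territory shared with the known intestinal factors. Correlations around 0.8 are good support for that, and those factors form a reasonable shortlist. Much of the correlation will come from the 20 intestinal nuclei contrasting with the rest, so small differences in it will not rank the factors usefully, and shared territory does not establish direct regulation.

The next step is to look for the factors' motifs in the eight sequences, starting with GATA sites for ELT-2, then test the best candidates by site mutation or factor knockdown.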